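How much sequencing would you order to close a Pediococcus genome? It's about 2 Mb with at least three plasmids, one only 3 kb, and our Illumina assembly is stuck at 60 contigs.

I'd order about 200 Mb of Oxford Nanopore reads, roughly 100-fold coverage, aiming for a read N50 of at least 10 kb. Even 50-fold usually suffices, so a standard bacterial genome service or one barcode on a shared flow cell will do. More Illumina won't help, because the breaks are probably at rRNA operons and insertion sequences that short reads can't span.

Ask for a rapid barcoding library with no size selection. Ligation libraries underrepresent small circular plasmids, and size selection could remove your 3 kb one altogether. PacBio HiFi at 30 to 50-fold is a good alternative if it's easier to get, but you may then need to recover that plasmid from the Illumina data.

Send about 1 µg of high molecular weight DNA from the same stock you sequenced before, with minimal subculturing to avoid plasmid loss. Pediococcus can be hard to lyse, so harvest in exponential phase and use lysozyme plus mutanolysin, avoiding bead beating and vortexing.

Assemble with Flye and polish with your Illumina reads. Long-read assemblers can drop or duplicate small plasmids, so also run Plassembler or a Unicycler hybrid assembly, and check whether any 6 or 9 kb circle is just your 3 kb plasmid repeated. If the chromosome stays open at good coverage, re-extract to get longer reads.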